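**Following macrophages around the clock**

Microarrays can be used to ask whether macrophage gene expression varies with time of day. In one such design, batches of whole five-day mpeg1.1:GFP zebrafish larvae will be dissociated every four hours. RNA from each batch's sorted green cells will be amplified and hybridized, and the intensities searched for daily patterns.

An array averages everything collected, and these sorts include other immune cells and skin/collagen-expressing cells alongside macrophages. An apparent rhythm could reflect their shifting proportions.

Before hybridizing, stain cells from every time point for *mfap4* RNA and, in a contrasting color, markers of the other populations. Require a predetermined share, such as 95%, to show only *mfap4*. Where sorts fail, a second macrophage reporter is the first thing to try, although it may not help and could drop subsets. Restain both kept and rejected cells. If the target remains unmet, replace the arrays with single-cell RNA-seq.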